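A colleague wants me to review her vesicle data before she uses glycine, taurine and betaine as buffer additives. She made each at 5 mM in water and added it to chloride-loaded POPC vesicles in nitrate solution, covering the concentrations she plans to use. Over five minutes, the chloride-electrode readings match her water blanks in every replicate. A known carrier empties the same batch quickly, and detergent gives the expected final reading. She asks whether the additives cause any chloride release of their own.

Flat traces from water stocks make me stop and ask what was dissolved. If these were self-associating amphiphiles, I would want them repeated from DMSO, because such compounds can look inactive from plain water and still transport when delivered the other way. Even for those, findings vary between labs, and I would check by comparing stocks on one batch of vesicles.

Glycine, taurine and betaine, though, are small, very polar zwitterions. They have no hydrophobic tails and do not form amphiphilic assemblies at 5 mM. They reach the vesicles as freely dissolved molecules, exactly as they will in her buffer. I have no delivery problem to chase and no reason to request DMSO stocks.

So I'll do the ordinary analysis. I'll express each trace as a percentage of the detergent-released chloride, subtract the water blank and compare the replicates at 270 seconds. Her carrier control shows that the assay could have detected transport.

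My reply will say that none of the three causes detectable chloride release over the tested range, from 5 mM aqueous stocks, and that she can proceed.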